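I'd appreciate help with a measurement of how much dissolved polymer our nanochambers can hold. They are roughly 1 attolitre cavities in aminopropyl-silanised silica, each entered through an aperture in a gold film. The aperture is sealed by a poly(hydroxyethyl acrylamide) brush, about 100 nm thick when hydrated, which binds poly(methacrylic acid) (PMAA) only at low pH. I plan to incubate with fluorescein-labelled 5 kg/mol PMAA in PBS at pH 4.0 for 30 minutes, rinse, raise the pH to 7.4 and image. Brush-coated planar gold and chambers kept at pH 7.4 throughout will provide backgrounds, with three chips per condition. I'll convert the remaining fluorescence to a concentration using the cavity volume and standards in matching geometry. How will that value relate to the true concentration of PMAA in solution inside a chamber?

The conversion assumes that the retained PMAA is dissolved, but your walls favour adsorption. At pH 7.4, PMAA is a polyanion and aminopropyl silica carries protonated amines. Multiple contacts per chain should hold it there even in PBS.

The amount could be large. A 1 attolitre cavity has roughly 0.05 µm² of wall. An illustrative coverage of 0.5 mg/m² gives about 3,000 chains, which would read as roughly 5 mM, or 25 g/L. A true 100 µM solution would contribute only about 60 chains.

Neither background removes this signal. Planar gold lacks the aminated walls, and chambers kept at pH 7.4 should never admit the polymer. Matched standards can correct the optics, but cannot separate bound from free chains.

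Passivate the walls with a neutral or zwitterionic coating, and measure what remains in brush-free chambers after the same loading and rinsing.

As planned, your value represents total retained PMAA per cavity volume. It will overestimate the dissolved concentration, possibly by orders of magnitude.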